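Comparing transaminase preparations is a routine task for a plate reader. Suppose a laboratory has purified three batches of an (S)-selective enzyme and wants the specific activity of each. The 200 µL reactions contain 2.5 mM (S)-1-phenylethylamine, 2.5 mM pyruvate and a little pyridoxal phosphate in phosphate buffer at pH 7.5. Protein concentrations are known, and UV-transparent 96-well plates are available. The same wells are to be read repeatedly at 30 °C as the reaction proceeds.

Plate handling depends on what the donor becomes. When the donor is 2-(4-nitrophenyl)ethan-1-amine, a red precipitate forms and makes the well opaque. That solid is quantified by shaking the plate upside down under clear adhesive film, then reading upright through the same film. Here the donor is 1-phenylethylamine, which gives acetophenone. Acetophenone stays dissolved at these concentrations, so there is no solid to collect, and an ordinary upright kinetic assay is correct.

1. Prepare acetophenone standards from 0 to 0.2 mM in the assay mixture, at 200 µL per well. Read them at 245 nm and fit absorbance against concentration. Matching the volumes removes the need for a path length correction.

2. Dispense triplicate reactions for each batch, leaving room for the enzyme. Include controls without enzyme and without pyruvate, and warm everything to 30 °C.

3. Add enzyme to reach 200 µL, mix briefly, and check for bubbles. Protein also absorbs at 245 nm, so confirm that the starting absorbance is well within the reader's linear range.

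4. Read the upright plate every 30 seconds for about ten minutes. A short run limits evaporation of water and acetophenone.

5. Fit the early, straight part of each trace, staying within the standards, and subtract the slope of the enzyme-free control. The control without pyruvate should show no sustained rise.

6. Divide the corrected absorbance change per minute by the calibration slope to obtain the rate in mM per minute. Multiply by 0.2 mL to obtain µmol per minute, then divide by the milligrams of protein in the well to obtain units per milligram.

7. Repeat with half as much enzyme. The rate should halve, and if it does not, dilute further and measure again.

Report each batch's mean specific activity and standard deviation, along with the temperature, pH and substrate concentrations.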